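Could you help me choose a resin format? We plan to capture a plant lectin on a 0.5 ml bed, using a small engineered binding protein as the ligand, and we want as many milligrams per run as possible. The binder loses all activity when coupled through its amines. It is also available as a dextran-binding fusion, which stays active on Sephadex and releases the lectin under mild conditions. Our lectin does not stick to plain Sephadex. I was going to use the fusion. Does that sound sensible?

Yes, use the fusion. Oriented anchoring can cost capacity when it puts less ligand on the beads. That happens with streptavidin mutein M18, which binds about twice as much heavily biotinylated albumin per ml when amine-coupled to Affi-Gel 15 as when anchored on Sephadex G-100. But that advantage requires the coupled ligand to work, and yours loses all activity. Capacity depends on ligand density multiplied by targets bound per ligand, so extra dead binder adds nothing. Saturate the Sephadex with your fusion, wash off the excess and load the lectin.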